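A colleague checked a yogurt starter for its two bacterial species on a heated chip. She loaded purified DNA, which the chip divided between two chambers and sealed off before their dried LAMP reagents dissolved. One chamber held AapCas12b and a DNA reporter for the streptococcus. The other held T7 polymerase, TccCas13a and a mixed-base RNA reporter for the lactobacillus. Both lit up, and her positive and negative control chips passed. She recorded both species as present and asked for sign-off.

Her conclusion stands. Two bright channels deserve suspicion when these enzymes occupy the same liquid, because activated AapCas12b can cleave the mixed-base RNA reporter and imitate a Cas13a positive. That interference appears in some setups and not others, so any future shared-chamber version should be checked with the Cas12b target alone.

Her chambers were sealed before the reagents dissolved, however, leaving AapCas12b no route to the RNA reporter. With the controls passing, I would approve the record of both species and continue using the chip unchanged.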